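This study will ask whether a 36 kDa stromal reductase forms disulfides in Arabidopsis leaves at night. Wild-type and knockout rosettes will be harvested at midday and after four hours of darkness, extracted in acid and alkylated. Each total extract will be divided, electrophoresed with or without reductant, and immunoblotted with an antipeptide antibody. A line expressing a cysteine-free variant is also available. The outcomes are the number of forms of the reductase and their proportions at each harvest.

Band identity will be settled before quantification. Any band near 50–55 kDa seen only without reductant will first be suspected to be the Rubisco large subunit (RbcL), whose nonspecific signal can increase under those conditions. Scoring every reductant-sensitive band as oxidized reductase could create a false complex.

Each antibody image will be overlaid on the membrane's total protein stain, and unreduced knockout extract will be included on every gel. Bands persisting in that lane will be excluded. A band matching RbcL will be accepted only if it is absent from the knockout at comparable loading, with monomer loss counted as supporting evidence. These controls are needed because the effect is sparsely documented and a real complex could comigrate.

An intramolecular disulfide will be inferred from a slightly faster monomer that collapses on reduction and is absent from the cysteine-free variant. Its proportion will be calculated as faster / (faster + slower) and compared between harvests. Abundance will come from reduced lanes. Uncropped blots will be shown, with unresolved bands at RbcL labeled as possible background.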